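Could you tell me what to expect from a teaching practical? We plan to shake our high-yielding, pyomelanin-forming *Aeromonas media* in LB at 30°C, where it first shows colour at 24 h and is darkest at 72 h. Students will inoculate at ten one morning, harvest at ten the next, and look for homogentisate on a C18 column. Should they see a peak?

You are judging a changing process from a single harvest, which misleads if the signal has cleared by then. Bacterial communities in fish-tank water, for example, can resemble controls soon after antibiotic dosing ends, possibly because the water is exchanged. Homogentisate fades too, probably by oxidizing into pigment, and is very low by 36 h although browning continues.

That trap needs a delay between peak and harvest, and your timetable has none. The time to sample is when browning first appears, which is exactly when your students return. Expect a clear peak, and go ahead as planned. Have them spin out the cells, add 100 µL of glacial acetic acid per mL, spin again, and run the diluted, filtered supernatant beside a standard at 290 nm.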